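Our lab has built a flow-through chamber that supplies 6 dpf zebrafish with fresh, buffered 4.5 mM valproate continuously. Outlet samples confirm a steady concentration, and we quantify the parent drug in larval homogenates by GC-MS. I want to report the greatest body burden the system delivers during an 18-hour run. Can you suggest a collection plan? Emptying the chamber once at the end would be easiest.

Drug levels inside living larvae can fall while the outside concentration holds steady. Perfusion controls the water, but it cannot hold the animals' uptake and elimination constant. For valproate, allow for a pattern near 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours. In your chamber, that means on the order of 100 µM at an hour and only a few tens of micromolar at the end.

Arrange to withdraw larvae at those three times, plus 30 minutes, 3 hours and 8 hours, since the true peak time is unknown. Take six or more per pool and run on three days. Set your GC-MS matrix calibration for about 4.5–450 µM in tissue. Keep rinses short and identical, and measure carryover with larvae dipped and immediately washed.

Report the highest observed concentration with its time, and give the endpoint separately. The overnight drop rests on little evidence and is not seen everywhere, so use your first run to verify it, recording larval health as you go.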